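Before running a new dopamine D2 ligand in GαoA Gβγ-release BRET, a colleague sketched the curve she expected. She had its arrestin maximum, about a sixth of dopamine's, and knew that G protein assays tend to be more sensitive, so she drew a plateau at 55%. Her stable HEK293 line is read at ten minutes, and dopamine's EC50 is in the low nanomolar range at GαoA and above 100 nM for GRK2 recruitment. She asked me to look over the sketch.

I would redraw the plateau at 95-100% of dopamine. Her adjustment goes in the right direction but is much too small. The wide gap between dopamine's potencies indicates a large receptor reserve at GαoA. A small fraction of the possible receptor activation can then saturate the sensor, so even a ligand that looks inactive in cAMP can give a full curve.

Her ligand's EC50 will probably shift less between assays than dopamine's does. She should therefore dose up to about 10 µM and leave the fitted maximum free.

A full curve would establish neither high efficacy nor bias. For efficacy, she should compare Gαi1 or arrestin maxima at the same read time. For bias, she should fit the operational model, subtract dopamine's transduction coefficient, log(τ/KA), from her ligand's in each pathway, and test whether those differences are significantly different.

Not every laboratory sees this saturation, and lower expression or earlier reads may restore partial responses. I recommend putting aripiprazole on the first plate. If that weak agonist matches dopamine, her plateaus cannot rank efficacy.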